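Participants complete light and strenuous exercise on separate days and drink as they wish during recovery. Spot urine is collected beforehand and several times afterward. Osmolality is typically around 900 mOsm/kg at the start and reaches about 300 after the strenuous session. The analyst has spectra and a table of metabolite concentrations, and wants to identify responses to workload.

**1. What would dividing by osmolality do to a signal that stays at 9 µmol/L?**

It would move from 0.01 to 0.03 µmol/mOsm, a threefold rise produced entirely by the denominator. Noise or a substituted constant could thus pass for a workload response.

**2. What must be established before dividing?**

Each metabolite must remain quantifiable and follow dilution. Inspect fits in the most dilute samples, and count values below the quantification limit by session and time. Exclude broadly unreliable compounds, flag occasional low readings, and treat nondetects as censored. Then plot raw concentration against osmolality on log axes. A slope near one justifies dividing and then taking logs. A tight, flat band calls for separate analysis without division. No validated cutoff exists, so consider uncertainty and assay precision.

**3. Does a flat slope across all samples settle the matter?**

No, because a true increase during recovery can offset dilution. Check within each session and time point. Slopes near one there support division despite the flat pooled line.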